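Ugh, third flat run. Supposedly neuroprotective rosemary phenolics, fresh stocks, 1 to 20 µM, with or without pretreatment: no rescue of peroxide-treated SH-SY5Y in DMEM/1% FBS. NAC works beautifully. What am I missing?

I'd suspect the medium first. DMEM with 1% FBS can hide carnosic acid protection that appears in Neurobasal with antioxidant-free B27, even without pretreatment. The cause is uncertain, and your other phenolics may behave differently. Check the bottle for pyruvate, which at the usual 1 mM destroys peroxide within minutes and forces you into a brief, high-dose hit that phenolics may do little against. Rosemary catechols also oxidise in DMEM, losing activity and generating some peroxide themselves. Millimolar NAC can consume peroxide directly and works in both media, so its success doesn't show that your assay detects protection through Nrf2, a major route for carnosic acid and carnosol.

Make the fourth run a comparison of your current medium, pyruvate-free DMEM with 1% FBS and, most importantly, serum-free, phenol red-free Neurobasal-A with 0.4% antioxidant-free B27, borrowed if possible. Switch media one day before treatment. Avoid standard B27, which contains catalase and vitamin E. Titrate fresh peroxide from 25 to 600 µM in each, expecting more killing in Neurobasal, with and without one compound, ideally carnosic acid at 1, 3, 5 and 10 µM, diluted just before use and added with the peroxide for 24 hours. Keep NAC and compare at about 50% viability, holding cell density and volume constant because the cells clear peroxide too. If protection appears in one medium, move the series into it.

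If Neurobasal doesn't help, timing comes next. If your pretreatment was only an hour or two, include a 16 to 24 hour arm so that protective enzymes can accumulate. Wash the compound out of half those wells before the challenge, which separates cellular protection from chemistry in the medium.

Toxicity could also cancel a modest benefit at 10 to 20 µM, especially in undifferentiated cells, so run compound-only wells in each medium. Change the medium before adding a viability dye, since phenolics and NAC can reduce it, and check under the microscope that the numbers reflect surviving cells.

If it's still flat, measure HO-1 or NQO1 after overnight treatment, with 2 to 5 µM sulforaphane as the control. If only sulforaphane induces them, too little active phenolic is probably reaching the cells. If your compounds induce them without rescuing, change the model. HT22 cells with about 5 mM glutamate usually give lipophilic phenolics a much wider window.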